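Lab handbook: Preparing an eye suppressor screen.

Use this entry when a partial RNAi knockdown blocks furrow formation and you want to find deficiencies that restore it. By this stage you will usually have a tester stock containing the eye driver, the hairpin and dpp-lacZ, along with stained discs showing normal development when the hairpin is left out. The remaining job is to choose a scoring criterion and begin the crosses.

1. Rebuild the tester without dpp-lacZ. Reporters tolerated by controls can worsen knockdowns, so your hits might merely undo that interaction.
2. Compare knockdowns and driver controls, with and without the reporter, at one temperature using Elav and furrow morphology. The frequency of interference is unknown, so every tester needs checking.
3. Base your criterion and phospho-Mad baseline on reporter-free discs. Posterior medial photoreceptors show that initiation occurred, so you would screen for improved progression.
4. Retain the reporter only if severity matches and could still increase, because a maximal defect hides enhancement.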